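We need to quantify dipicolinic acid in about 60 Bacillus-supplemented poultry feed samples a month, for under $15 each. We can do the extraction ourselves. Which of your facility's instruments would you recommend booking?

I don't have a facility or its price list, but I'd ask your local core for a triple quadrupole LC-MS/MS. Feed containing a typical million spores per gram holds only tens of nanograms of DPA per gram, so you need both sensitivity and selectivity.

Run all 60 as one monthly batch. With standards and controls, that is about 80 injections, or eight hours at six minutes each. At $75 an hour, for example, you'd pay $10 a sample before consumables. Ask whether method development is charged separately.

I'd start like this:

1. Grind a representative sample and autoclave 5 g in 25 ml of water at 121°C for 30 minutes.
2. Add deuterated DPA to correct for losses and ion suppression, then acidify, spin and filter.
3. Use a reversed-phase column suited to polar acids, with 0.1% formic acid and methanol. DPA binds metals and tails, so ask for inert hardware.
4. Calibrate from roughly 1 to 500 ng/ml, including unsupplemented feed and feed spiked with known spore numbers.

If that is too expensive, HPLC with terbium fluorescence detection is the best alternative, provided the core will set it up. HPLC with UV detection near 270 nm suits concentrated products and rich premixes, but will probably miss DPA in finished feed. A time-resolved fluorescence plate reader with terbium is cheapest (about 275 nm excitation and 545 nm emission), but feed phosphate and phytate interfere, so it needs cleanup and standard additions.

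Before committing, pilot a blank feed, a spiked feed and your lowest-dose sample. If you're really checking a CFU label claim, run plate counts alongside, because DPA doesn't establish viability.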